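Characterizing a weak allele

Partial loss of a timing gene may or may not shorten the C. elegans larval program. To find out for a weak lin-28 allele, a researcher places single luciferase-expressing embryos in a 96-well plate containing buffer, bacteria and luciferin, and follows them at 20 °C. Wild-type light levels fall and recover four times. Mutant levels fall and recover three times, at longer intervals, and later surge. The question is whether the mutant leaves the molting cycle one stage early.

Take the recorded animals out of their wells after the surge and examine their heads by differential interference contrast microscopy. Old cuticle still joined through the mouth plug, sometimes with a partly uprooted pharynx, identifies failed shedding. Such a molt can produce a surge where a dip belongs, so a tally of dips would falsely indicate early exit. Plate-reared worms are unsuitable for this check because the failure can depend on liquid culture.

Pair every specimen with its record, and include normally tracing mutants if there are any. Inspect the vulva as well: bursting also increases light, but it pushes tissue through that opening and is more plausible after a completed final molt. A surge alone establishes neither rupture nor death.

Number molts by their order in each animal, since longer stages make wild-type timing misleading. Three dips and a verified shedding failure mean that the four-molt program persists, with a faulty last molt. Report the medium and the anatomy together, as the association rests on endpoint microscopy of lin-28; lin-46 mutants and needs confirming in other strains.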